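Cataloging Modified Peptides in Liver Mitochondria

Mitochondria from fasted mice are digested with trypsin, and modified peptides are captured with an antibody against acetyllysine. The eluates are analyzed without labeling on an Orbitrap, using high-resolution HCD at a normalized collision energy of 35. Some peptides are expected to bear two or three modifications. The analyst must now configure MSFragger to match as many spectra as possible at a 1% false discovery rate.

The choice of search depends on whether the modification survives fragmentation. At this collision energy, phosphate on serine or threonine mostly breaks away. Samples enriched for it yield the most matches when the variable modification is replaced entirely by labile mass offsets, which allow fragments to lack mass that the precursor carried.

Here the enriched group is acetyllysine, whose amide bond generally withstands HCD. The b and y ions containing the residue keep its extra mass, providing evidence for both sequence and position. An ordinary variable modification predicts exactly these ions and is the right choice.

Set 42.01057 as a variable modification on lysine, permit up to three per peptide, and leave labile mode disabled. Include methionine oxidation and protein N-terminal acetylation as usual. Because trypsin cuts poorly after acetylated lysine, allow three or four missed cleavages. Rescore with Percolator, apply the 1% threshold, and check localization wherever a peptide contains several lysines. The accepted sites can then be mapped to their proteins to form the catalog.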